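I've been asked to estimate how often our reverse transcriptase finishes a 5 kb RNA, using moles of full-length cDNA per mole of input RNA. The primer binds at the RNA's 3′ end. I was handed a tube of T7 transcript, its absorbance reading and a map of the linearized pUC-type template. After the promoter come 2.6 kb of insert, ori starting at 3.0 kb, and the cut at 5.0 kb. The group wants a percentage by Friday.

My denominator assumes every RNA reaches the primer site. But this template takes T7 polymerase through the pUC origin, which can terminate about half the transcripts. Those would add absorbance without being primed, and I'd wrongly blame the reverse transcriptase. Recutting won't remove a stop in the sequence.

I have 3.0 kb of usable template, so I'll add at least 2.0 kb of insert and cut before the origin, or amplify 5 kb of origin-free DNA with a promoter-bearing primer. I'll confirm one RNA length on a denaturing gel, then choose a matching primer.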